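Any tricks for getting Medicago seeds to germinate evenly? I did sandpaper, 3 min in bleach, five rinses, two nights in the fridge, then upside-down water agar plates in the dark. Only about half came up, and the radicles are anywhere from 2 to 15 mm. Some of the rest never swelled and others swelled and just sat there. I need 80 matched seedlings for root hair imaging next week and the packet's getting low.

Uneven scarification is my best bet, since seeds that never swell still have watertight coats. Those that swell and stall are probably dormant, or else damaged or old.

- Sand a small single layer gently until every seed shows scratches. Concentrated sulfuric acid for 5 to 8 minutes is more uniform if you're equipped for it. Use a hood, remove all the acid, then flood with ice-cold water and rinse well.
- After bleaching and rinsing, soak for 3 to 4 hours. Nick any unswollen seeds away from the radicle and soak again. This should rescue your last batch's hard seeds too.
- Extend the cold to 4 or 5 days on inverted plates to synchronise them, then give them 16 to 24 hours in the dark at about 20 °C.
- Peel a few stalled seeds today. Firm, pale embryos that then grow were dormant. Mushy ones suggest damage or age, so sand more lightly and shorten the bleach.

Start now, with about 200 seeds if you can spare them, and ask around for a backup packet if you can't. Transfer seedlings with radicles of about 8 to 12 mm, keeping them moist and handling them by the cotyledons. Early ones can wait a day at 4 °C, but spread them across treatments and image hairs formed after recovery.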